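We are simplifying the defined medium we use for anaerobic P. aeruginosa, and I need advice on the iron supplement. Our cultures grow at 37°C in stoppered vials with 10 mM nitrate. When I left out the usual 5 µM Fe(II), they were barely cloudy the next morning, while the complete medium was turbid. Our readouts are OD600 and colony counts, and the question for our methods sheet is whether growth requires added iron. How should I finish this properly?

Continue comparing medium with and without iron. That design causes trouble when the aim is to study starvation transcripts in nitrate-respiring cells, because they can stall with hardly any induction of PrrF or pvdS. For that purpose, one would bind Fe(II) with calprotectin in complete medium, checking the effect in a pilot because labs have had mixed results. You are asking only whether growth needs the supplement, and removing it tests that directly. Calprotectin would complicate your answer by binding other metals too.

1. Make a single batch of medium lacking iron, using high-purity water and acid-washed glass. Keep nitrate and all other nutrients at their normal levels.
2. Divide it into three sets. Give the first 5 µM Fe(II) from a fresh, oxygen-free stock, leave the second unsupplemented, and reserve the third for adding iron later. Match the solvent volumes.
3. Grow at least three independent precultures in complete medium. Wash them in oxygen-free medium without iron, and inoculate each set at OD600 0.05.
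4. Purge and stopper the vials, then incubate them at 37°C beside uninoculated blanks.
5. Follow OD600 until the supplemented set levels off, sampling without admitting air. Plate for colonies at the beginning and end.
6. Once the third set has stalled, restore 5 µM Fe(II) and keep following it alongside the unsupplemented set.
7. Calculate doublings as log2(final count/initial count), and compare the sets within each preculture.

A little early growth without the supplement is unsurprising, since cells carry stored iron and reagents contain traces. If the unsupplemented cultures consistently fall well short and restoring iron restarts growth, you have confirmed the requirement in your own system. Keep the supplement, and state on the sheet that added iron is needed for normal anaerobic growth of this strain in this medium.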